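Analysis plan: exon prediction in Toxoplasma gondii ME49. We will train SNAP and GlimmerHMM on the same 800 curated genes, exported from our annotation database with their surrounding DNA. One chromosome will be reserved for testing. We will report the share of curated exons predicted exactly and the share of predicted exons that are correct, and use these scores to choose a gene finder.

Each training record is a gene cut out with flanking DNA, and the amount included affects the programs differently. In this genome, extending flanks from 250 to 1,000 bases costs SNAP up to about ten percentage points of exon sensitivity and specificity, enough to cancel quadrupling the training set. GlimmerHMM's exon scores barely move, although its per-nucleotide accuracy can benefit from longer flanks. A shared export could therefore bias our choice. We will export the genes twice, with 250 bases per side for SNAP and 1,000 for GlimmerHMM.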